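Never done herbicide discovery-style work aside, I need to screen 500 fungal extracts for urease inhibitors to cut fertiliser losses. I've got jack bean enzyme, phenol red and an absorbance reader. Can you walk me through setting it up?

Run a kinetic assay in clear 96-well plates, following the rise in absorbance at 560 nm as ammonia raises the pH.

For a 200 µL reaction, start with 2 mM phosphate at pH 6.8, 0.002% phenol red and extract at 100 µg/mL, keeping DMSO at or below 1%. Preincubate with enzyme for 15 minutes, add urea to 10 mM, and read every minute for 20–30 minutes. Titrate the enzyme beforehand to give a steady rise over that period, and calculate inhibition from slopes relative to vehicle.

Each plate needs vehicle wells, no-enzyme blanks and acetohydroxamic acid at about 1 mM as a positive control. Include an extract of uninoculated medium too. Once a control plate gives Z′ above 0.5, screen in duplicate, which takes about 14 plates, and retest anything exceeding 50% inhibition as a dilution series.

Your main trap is that fungal acids and buffers suppress the colour change and mimic inhibition. Read before adding urea to spot acidity and pigments, then check that hits still allow a colour change when you add ammonia without enzyme. Confirm them in stronger buffer with a Berthelot ammonia assay, which is also the better primary screen if interference is widespread.

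Finally, test survivors in urea-treated soil alongside NBPT, since activity against jack bean enzyme may not carry over.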